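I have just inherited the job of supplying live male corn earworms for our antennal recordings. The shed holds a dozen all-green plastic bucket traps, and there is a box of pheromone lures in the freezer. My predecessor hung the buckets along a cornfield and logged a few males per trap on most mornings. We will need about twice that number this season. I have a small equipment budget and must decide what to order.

My first thought is to order twelve more of the same. But a green bucket against green leaves is hard to see, and males appear to use vision along with pheromone even after dark. What probably counts is brightness against the foliage, more than hue. That is the reasoning behind wrapping gray wire cones in white cheesecloth, and it applies to buckets too.

So the main purchase should be brighter traps. The green, yellow and white model can bring in double the catch of an all-green one, sometimes more. Gains from brightness vary a lot, so I will start with four and check.

1. I will lay out four blocks, each holding a green bucket and a multicolored one. If I can borrow white nylon cones, each block gets one, since it is unsettled how they rank against green buckets.
2. Any wire cones I include will get white cheesecloth on both cone and collector, in matching weave and layers, tied separately with the openings free.
3. I will use lures of the same batch and age, in the bucket's holder or centered in the cone's entrance.
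4. I will set all entrances at one height between 1 and 1.5 meters, which is simply convention, and make sure no leaves conceal them.
5. Pale surfaces have to stay pale, so I will wipe dirty plastic and replace darkened cloth.
6. After each night I will count the moths and advance the traps one position, completing the whole rotation so that none keeps a lucky spot.
7. Flights fluctuate, so I will divide each catch by its block's total for the night and examine those shares next to the counts.
8. I will record survivors too, because our recordings need live males.

Then I will order whichever design supplies the most usable moths, bearing in mind that isolated traps may not show the same ratio.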